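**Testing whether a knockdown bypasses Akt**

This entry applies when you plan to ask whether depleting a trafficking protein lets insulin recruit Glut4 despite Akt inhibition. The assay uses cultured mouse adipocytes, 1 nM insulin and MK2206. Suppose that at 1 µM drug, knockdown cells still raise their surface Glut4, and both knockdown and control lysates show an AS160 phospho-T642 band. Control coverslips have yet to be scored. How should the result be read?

Dismissing the result as failed inhibition could throw away a real effect. In this system, MK2206 can prevent recruitment entirely without erasing phospho-T642.

1. Score the control coverslips first, with and without insulin. They show whether the dose blocks recruitment, which the band alone cannot establish.
2. Titrate control cells from 0.01 to 3 µM, comparing the basal-subtracted fractions of surface Glut4 and phospho-T642 responses that remain. Agreement between these readouts varies between labs, so it needs checking here.
3. Keep the lowest dose that leaves control recruitment at basal. Escalating to erase a band adds unneeded drug and risks other effects.
4. Confirm that resistant Akt2-W80A restores control recruitment at that dose and leaves the drug-free response alone, because your interpretation depends on the block being Akt-specific. Resistance cannot be taken for granted past 1 µM.
5. Compare knockdown and control at the validated dose, each against its own basal, since depletion may shift resting surface Glut4.

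If controls still respond, revise the dose. If only knockdown cells respond, conclude that depletion lets recruitment escape this level of Akt inhibition, and pursue it as a possible bypass.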